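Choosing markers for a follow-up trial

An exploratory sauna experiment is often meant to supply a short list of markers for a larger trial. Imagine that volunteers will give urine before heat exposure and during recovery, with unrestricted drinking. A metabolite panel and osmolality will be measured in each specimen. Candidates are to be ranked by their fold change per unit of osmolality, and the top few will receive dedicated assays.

A ranking of this kind can favor the least informative measurements. The normalized fold change equals the raw fold change multiplied by starting osmolality over final osmolality. An unresponsive reading therefore scores fivefold when the urine becomes five times as dilute.

Two faults should be sought. Some analytes may become unquantifiable in dilute urine, with signals approaching background the leading explanation and interference or peak overlap possible contributors. Others may read nearly the same at every dilution, for which volatility in preparation, background and contamination are all candidates, with no clear favorite.

Screen before ranking. Examine the faintest peaks, then graph raw concentration against osmolality on log scales, for all specimens and for each time separately. Slopes close to one justify division. In a sauna setting, also run water blanks and a stepwise dilution of pooled urine before rejecting anything. An analyte that dilutes properly but looks flat in volunteers could be truly increasing, and merits timed collections.

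Exclusion is the first remedy to try. Set aside broadly unreliable analytes and those that vary little and independently of osmolality, then draw the short list from the rest.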